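A chemist who sees clean spin diagnostics might take an excited molecule's calculated magnetic response as settled. However, the popular UB3LYP method makes small fused-ring triplets look more antiaromatic, a magnetic classification, than a fuller treatment does, for unknown reasons. Passing a method's own checks says little about surviving a change of method.

**Exercise**

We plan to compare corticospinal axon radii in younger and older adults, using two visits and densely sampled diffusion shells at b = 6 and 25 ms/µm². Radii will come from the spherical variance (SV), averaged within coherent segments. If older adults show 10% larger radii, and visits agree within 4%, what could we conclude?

**Solution**

All the reassurance comes from inside one analysis, whose bias would return at every visit. Agreement between visits is our spin diagnostic, and SV our single computational method. We could claim a larger estimate, but "thicker axons" might be wrong. SV cancels cell bodies, yet in simulations glial processes raise its radius, and usually raise the spherical-mean (SM) radius further.

The same shells supply that SM radius. A single axonal compartment requires the two to match, which repeatability does not guarantee. Unlike the chemist, we have no superior method to switch to, so test paired SM–SV differences per segment at a signal-to-noise ratio of about 100 or more. Agreement is necessary for an axonal reading, though insufficient. If an offset survives parallel diffusivities of 2.0–2.6 µm²/ms, report both as effective MR radii, with glia as one unproven explanation.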